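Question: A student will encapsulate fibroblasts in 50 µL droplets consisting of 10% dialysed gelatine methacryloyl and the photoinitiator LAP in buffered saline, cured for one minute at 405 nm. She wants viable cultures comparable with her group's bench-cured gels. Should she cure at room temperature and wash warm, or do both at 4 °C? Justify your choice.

Model answer: A short cure around living cells raises the question of what remains unreacted, since gelation can precede the consumption of most monomer. Where that monomer is small and toxic, as dimethylacrylamide is, cells remain exposed until washout. Curing and washing cold then protects them, probably by slowing uptake.

This ink contains no such comonomer. Its polymerisable groups are attached to large gelatine chains, and dialysis removes the small by-products of their preparation. The reason for chilling is therefore missing. Chilling would also tend to stiffen this formulation, spoiling the comparison with her group's gels.

She should cure for the planned minute at room temperature, wash in warm medium and transfer the droplets to 37 °C.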